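Rare G-to-U changes, I read today, can pepper viral RNA recovered from artificial bloodmeals, probably through oxidation. They pass quality filters and get counted as diversity. Replicates can agree perfectly well, because the whole batch shares the bias.

I also read about searches for new Alu repeats in human DNA. Related 7SL genes generate a few false matches, enough to distort the tiny list of apparently disrupted genes. In both cases, infrequent errors on plentiful normal material compete with scarce discoveries.

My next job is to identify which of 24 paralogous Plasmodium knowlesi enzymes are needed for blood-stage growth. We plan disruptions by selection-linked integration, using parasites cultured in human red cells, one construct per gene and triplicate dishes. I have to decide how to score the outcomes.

Dispensable paralogues would be my normal material, and failed integrations my false discoveries. Triplicates share a construct much as bloodmeals share a batch. In P. falciparum, on a rough estimate from one gene family, perhaps a sixth of dispensable genes resist even nine 60-day selections, so most refractory members of a redundant family can be non-essential. For P. knowlesi, I can only suspect the same overcount. Including known dispensable targets should give me a rough local rate.

That rate won't tell me which failures are real, so I'll score them all as undetermined. Where no verified knockout exists, I'll use conditional excision, check it by PCR, and compare about four cycles of growth with mock controls. I'll write "essential" only when losing the gene stops proliferation.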